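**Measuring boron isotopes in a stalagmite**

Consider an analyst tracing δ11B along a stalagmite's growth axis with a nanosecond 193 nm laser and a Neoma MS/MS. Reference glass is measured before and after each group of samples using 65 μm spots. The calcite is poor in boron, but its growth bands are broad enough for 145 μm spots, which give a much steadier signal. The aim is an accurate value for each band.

If the calcite needs 145 μm, the glass must be ablated at 145 μm too. Widening only the sample beam tends to raise δ11B on this instrument, opposite to the fall expected from plasma loading and older spectrometers. Keep diameters within 10 μm, and use the same fluence, repetition rate and mode. Match diameter even when the carbonate ablates faster, because equalising ablated mass works less well here. The evidence is still narrow and supports no universal correction, so verify accuracy with secondary carbonates at the size you choose.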